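How do you know that your untreated sample is at rest? Biophysicists expect maltose-binding protein to lie open until they add maltose. Purified from mammalian cells, it can arrive shut, probably gripping a host molecule that washing fails to remove. Maltose then does nothing, although the protein is perfectly capable of closing.

Immunologists likewise expect dendritic cells to excite a self-reactive T cell only after being fed the relevant protein. Yet unfed cells can excite it too, probably because they make that protein themselves. The extra response to feeding is small, and a true match may be rejected.

Each experiment seems to measure only the response left over after an unplanned input has acted.

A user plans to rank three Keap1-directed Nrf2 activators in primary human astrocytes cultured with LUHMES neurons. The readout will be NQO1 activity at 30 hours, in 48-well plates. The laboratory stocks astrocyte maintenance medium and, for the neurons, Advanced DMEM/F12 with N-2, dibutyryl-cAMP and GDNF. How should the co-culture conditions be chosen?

The vehicle wells are this user's supposedly open protein or unfed cells, and the compounds are the maltose or the feeding. Borrowing the neurons' medium could furnish the unplanned input, making all three compounds appear inert. Unlike a tightly held ligand or a cell's own protein, though, a medium is easily exchanged.

Advanced DMEM/F12-based medium can indeed raise astrocytic Nrf2, even without neurons, cAMP or GDNF, and such activators can give no induction in co-culture. Nobody knows which ingredient is responsible, and the evidence is narrow, so check your own cells.

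Plate astrocytes alone at co-culture density in maintenance medium, the neuronal medium and Neurobasal with B-27, our first choice of substitute. Match the planned time in each medium, and give vehicle or 10 nM CDDO-Me for 30 hours. Select a medium whose vehicle reading stays near the maintenance value and whose induction survives. Verify neuronal differentiation and induction in co-culture before ranking the compounds.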